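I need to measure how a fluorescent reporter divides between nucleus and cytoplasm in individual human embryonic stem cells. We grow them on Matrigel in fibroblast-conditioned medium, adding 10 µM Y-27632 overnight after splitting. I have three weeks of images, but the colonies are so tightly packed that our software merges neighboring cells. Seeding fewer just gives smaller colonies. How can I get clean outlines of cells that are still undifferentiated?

Change the surface and leave the inhibitor in. Y-27632 blocks ROCK, weakening myosin II-dependent junctions, but on Matrigel colonies persist at 10 µM. On untreated polystyrene in conditioned medium, that dose lets cells attach and self-renew mostly apart.

1. Dissociate with trypsin-EDTA and seed about 10,000 cells/cm² on untreated polystyrene.
2. Use conditioned medium with 10 µM Y-27632 at every feed. Don't substitute mTeSR, because the cells won't attach.
3. Image the dish surface on days 2–3, using an objective suited to plastic. Passage every 3–4 days, since clusters appear by about day 5.
4. Stain for Oct3/4 and E-cadherin. Calculate the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, scoring 50–100 cells in at least five areas in three independent experiments. It should fall well below that of your colonies.
5. Confirm Nanog expression, three-germ-layer potential and colony re-formation on Matrigel without inhibitor.

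If you must keep Matrigel, try 20 µM to loosen the junctions. The evidence comes from one laboratory, so pilot this with your reporter line and check its karyotype.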